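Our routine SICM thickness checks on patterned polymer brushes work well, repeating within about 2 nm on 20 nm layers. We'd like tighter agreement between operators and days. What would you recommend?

Repeating within 2 nm is already good for a soft brush. To tighten it, I'd fix the measurement recipe and scan one reference sample every session. The brush has a diffuse, ion-permeable edge, so its apparent height depends on how you probe it.

- Use one setpoint, such as a 0.5% current drop if noise allows, with the same bias, polarity and approach speed.
- Accept only pipettes within about 10% of a target resistance, since tip size affects the stopping distance.
- Keep salt, pH and temperature constant, because they change swelling. Allow 30 minutes to equilibrate and limit evaporation.
- Include bare substrate on both sides of each feature, and use a shared script that levels on the substrate alone and excludes edges.
- Average about five marked locations, and track the reference brush on a control chart alongside a rigid step standard.

To see where effort will pay, first have everyone analyse the same raw files. Any disagreement there comes from processing and is the cheapest to fix. Then have two operators measure the same spot on three days, sharing a fresh pipette each day. If both standards shift, check the z calibration. If only the brush does, look at the pipette, buffer or sample ageing.

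Agreement near 1 nm is a reasonable target.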